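An enzyme that stays on its carrier through washing would seem to be fixed there. But enzymes held on zeolite grains by a peptide, and only lightly crosslinked, can still escape into a releasing solution, so that leaching resembles inactivation. In general, passing an early test doesn't guarantee attachment in a later liquid.

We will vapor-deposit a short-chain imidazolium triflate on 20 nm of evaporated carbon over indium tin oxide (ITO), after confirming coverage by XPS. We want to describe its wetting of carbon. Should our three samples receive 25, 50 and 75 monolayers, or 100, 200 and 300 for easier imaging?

| Enzyme assay | Wetting experiment |
|---|---|
| Enzyme on zeolite | Carbon on ITO |
| Passing the washes | Passing XPS |
| Releasing solution | Ionic liquid |
| Leaching read as inactivation | Droplets on ITO probably read as poor wetting of carbon |

Take the lower doses. This liquid displaces the carbon by about 100 monolayers, and bistriflimides do so by about 200, however complete the starting coverage. Lower doses aren't automatically safe, and whereas escaped enzyme can be assayed in solution, carbon must be checked in place. After deposition, use SEM at 20,000–100,000× to look between droplets for ITO grains and retracted coating. Interpret wetting only at doses that show neither.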